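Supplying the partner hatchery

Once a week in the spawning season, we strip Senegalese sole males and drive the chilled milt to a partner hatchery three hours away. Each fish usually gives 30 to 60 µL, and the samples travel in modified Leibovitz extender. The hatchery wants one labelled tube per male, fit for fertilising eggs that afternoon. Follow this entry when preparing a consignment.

1. Fill the syringe to its tip with 120 µL of extender before stripping. Urine is practically unavoidable and appears to activate sperm, so even minutes in a dry syringe shorten storage life.
2. Pull each drop directly into the extender, urine included, and mix gently. Sorting drops wastes sperm.
3. Only then measure, subtracting 120 µL to get the yield. Top up to four parts extender per part milt.
4. Ship at 4°C, and have the hatchery retest motility and fertilise promptly, because quality still falls within hours.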